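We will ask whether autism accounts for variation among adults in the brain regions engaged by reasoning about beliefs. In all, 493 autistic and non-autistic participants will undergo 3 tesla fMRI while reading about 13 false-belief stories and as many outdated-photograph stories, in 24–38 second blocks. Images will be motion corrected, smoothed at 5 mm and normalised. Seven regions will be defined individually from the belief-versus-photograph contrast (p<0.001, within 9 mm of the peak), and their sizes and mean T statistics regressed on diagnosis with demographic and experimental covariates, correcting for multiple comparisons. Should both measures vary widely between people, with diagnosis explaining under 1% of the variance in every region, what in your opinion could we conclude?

The belief-versus-photograph contrast compares stories that both involve an outdated representation, so it is well suited to isolating reasoning about minds. Defining regions individually also prevents ordinary differences in their location from being mistaken for weak activation.

The point to weigh is whether measurement noise could hide a substantial contribution from autism. Region size and mean T depend on scan quality as well as neural activity, so some of the wide variation will be noise. However, even if only half the variance were reliable, a diagnostic share below 1% would rise to only about 2% of the reliable part. The measures would have to be almost entirely noise for diagnosis to be a major hidden contributor, which is implausible across all seven regions with a robust contrast and 13 stories per condition. With 493 participants, the estimates should also be reasonably precise.

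Variance explained does depend on the group split. Roughly, 1% corresponds to a difference of 0.2 standard deviations with equal groups, or a third of a standard deviation if one participant in ten is autistic. Report the group differences with confidence intervals to show how large an effect remains possible.

You could conclude that autism diagnosis accounts for very little of the variation in the size and activation strength of these regions, in these adults on this task. Nearly all the measured variation lies among people who share a diagnostic category.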